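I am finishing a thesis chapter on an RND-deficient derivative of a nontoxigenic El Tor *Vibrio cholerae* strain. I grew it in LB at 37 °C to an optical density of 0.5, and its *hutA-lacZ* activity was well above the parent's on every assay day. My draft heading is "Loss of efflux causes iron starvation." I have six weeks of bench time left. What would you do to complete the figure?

Delete *cpxR* in both strains, then measure *irgA*, *tonB1* and *vibF* beside *hutA* in all four. Your heading depends on this comparison. Fur represses all these genes, but *hutA* is also induced by the Cpx envelope stress response, which efflux loss switches on even in LB.

Keep your present harvest conditions and plot mutant activity divided by parent activity for each fusion in each background. I expect the three new ratios to sit near one, with *hutA* joining them once CpxR is gone. Your heading should then describe CpxR-dependent induction, with no evidence of iron limitation in LB. Keep the iron interpretation only if several targets stay high without CpxR.

Add a *cpxP* fusion to document Cpx activity. To show that your panel can detect shortage, treat all four strains for an hour with roughly 130 µM dipyridyl, with and without equimolar iron.

Do not spend your remaining weeks on an iron rescue. Iron also shuts down Cpx, presumably by repressing siderophore synthesis, so *hutA* would fall whether or not your heading was right.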